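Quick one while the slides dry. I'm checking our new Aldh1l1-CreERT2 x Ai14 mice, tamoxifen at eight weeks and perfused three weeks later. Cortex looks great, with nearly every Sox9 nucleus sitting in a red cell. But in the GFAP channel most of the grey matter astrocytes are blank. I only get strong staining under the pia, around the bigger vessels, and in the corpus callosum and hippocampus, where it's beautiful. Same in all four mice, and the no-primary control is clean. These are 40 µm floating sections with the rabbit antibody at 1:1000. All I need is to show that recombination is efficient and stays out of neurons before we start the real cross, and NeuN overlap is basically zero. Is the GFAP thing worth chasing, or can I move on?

You can move on. That is the normal GFAP pattern in healthy adult mouse brain. Most cortical grey matter astrocytes make too little to detect by routine staining, whereas those under the pia, around large vessels, and in white matter and hippocampus make plenty. Those bright regions also show that your antibody works.

Sox9 and NeuN are the right evidence here. Report the percentage of Sox9 nuclei that are tdTomato positive and the percentage of red cells that are NeuN positive, using about three sections per mouse. Score in single confocal planes, since astrocyte processes wrapping neurons can mimic overlap. A few red dentate or olfactory bulb neurons are expected, because adult stem cells express Aldh1l1. If you haven't already, include a Cre-positive mouse without tamoxifen, as Ai14 reveals even slight leak.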